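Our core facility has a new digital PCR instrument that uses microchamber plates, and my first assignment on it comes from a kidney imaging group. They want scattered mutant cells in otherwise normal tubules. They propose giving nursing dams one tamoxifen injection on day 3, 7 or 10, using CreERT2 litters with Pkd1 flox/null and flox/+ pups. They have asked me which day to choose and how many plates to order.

The order depends mostly on how rare deletion becomes. With one maternal dose, measured Pkd1 deletion in kidney can run near a quarter at day 2, below a tenth over the next few days, and around 1% beyond the first week. Scaling by pup size could leave me ten times too optimistic. The late figure is especially uncertain, and other Cre lines may differ, so this is my plan.

1. I will pilot every proposed day at the intended dose and assay Pkd1 directly, since a reporter may recombine differently.

2. I will request Cre-positive flox/+ kidneys, avoiding any copy distortion from a rearranged null allele. They must come from several litters, because litters can differ greatly.

3. I will duplex an amplicon inside the floxed region with one outside, at about 100 ng DNA per 25 µL. Percent deletion equals 200 × (1 − R/R0), with R the inside/outside ratio and R0 its wild-type value. For flox/flox mice, the multiplier would be 100.

4. Undeleted controls will define my detection limit. A 1% deletion changes R by just 0.005, easily lost in a standard deviation of 0.02. Anything within the noise gets reported as an upper bound, assuming no excised DNA remains.

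5. That assumption needs checking, because excised circles can last for months and still carry the inside amplicon. Chambers will count them just as droplets would. At every induction age, I will confirm with a recombined-junction assay calibrated against known mixtures.

6. I will order plates for 1% deletion or less. In heterozygotes, 100 ng contains about 17,000 floxed copies, giving about 170 junctions at 1%. Only some reach readable chambers, so I will combine wells until I have 100 positives, for roughly 10% counting error.

7. Each run will include day 2 and uninduced samples. I will recommend a day from the confirmed values, and warn the group that milder changes after later dosing may simply reflect fewer mutant cells.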